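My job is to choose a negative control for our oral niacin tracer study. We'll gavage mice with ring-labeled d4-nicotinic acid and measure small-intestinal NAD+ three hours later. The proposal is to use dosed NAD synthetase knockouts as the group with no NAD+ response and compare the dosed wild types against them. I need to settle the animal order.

These knockouts can't serve as nonresponders. Their intestine gains unlabeled NAD+ after this treatment and ends up near the dosed wild-type total. Label counting would hide that, and subtracting their total would erase much of the wild-type response.

Each genotype needs its own saline baseline. I'll quantify M+0 through M+4 NAD+ per tissue mass with standards and natural-abundance correction, then take dosed minus saline means, with confidence intervals, for unlabeled, labeled and total pools. I'm ordering four groups, with the saline animals as the negative controls.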